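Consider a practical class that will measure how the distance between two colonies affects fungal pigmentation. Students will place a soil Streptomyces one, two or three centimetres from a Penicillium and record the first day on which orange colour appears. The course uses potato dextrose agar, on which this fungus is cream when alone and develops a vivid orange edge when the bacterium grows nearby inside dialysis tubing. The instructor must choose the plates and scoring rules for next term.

A plate assay can reveal induction only if the resulting pigment is visible against the fungus's ordinary appearance. That requirement sometimes dictates the medium. When Aspergillus nidulans faces Streptomyces rapamycinicus, its yellow response is conspicuous in thin growth but seems much less so in dense mycelium on minimal agar. That pair is therefore started on nutrient-free agar, with each organism fed from a separate plug.

The class strains already meet the requirement on potato dextrose agar. Their colour is vivid, it depends on the bacterium, and it develops across a barrier. Changing the medium would add preparation without solving any problem.

Pour the usual plates to a uniform depth and use the same spore suspensions throughout. Prepare at least three plates at each spacing, along with plates bearing the fungus alone, and incubate them together. Have students inspect them daily under the same lighting, recording the first orange colour absent from the controls and whether a gap remains. Keep potato dextrose agar for next term, and plot the day of onset against starting distance for colonies that colour before touching.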